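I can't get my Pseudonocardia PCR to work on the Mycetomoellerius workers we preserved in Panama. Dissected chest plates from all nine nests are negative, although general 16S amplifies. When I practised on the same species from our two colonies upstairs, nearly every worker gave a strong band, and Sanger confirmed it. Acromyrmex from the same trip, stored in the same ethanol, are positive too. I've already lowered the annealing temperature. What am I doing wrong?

Probably nothing. Your controls show that the assay and preservation work, and your upstairs colonies probably acquired their Pseudonocardia in captivity. Panamanian Mycetomoellerius can lack it on the cuticle in the wild yet pick it up in the lab, perhaps because the glands feeding their usual bacteria also support newcomers. Acromyrmex carries it naturally.

Return to your original annealing temperature and check these possibilities, likeliest first:

1. The field ants have different bacteria. Send one or two extracts per nest for 16S amplicon sequencing, with lab workers and an extraction blank. This is the most informative test, since a general 16S band could come from any bacterium, including reagent contaminants.

2. Pseudonocardia is sparse or sits elsewhere. Look for white bloom, then extract pooled plates or bloom patches from three to five workers with bead beating. Test guts separately, since nearly identical gut Pseudonocardia can make whole ants positive. Include both young garden workers and foragers, as loads change with age. Spike a duplicate reaction with dilute positive DNA to exclude partial inhibition.

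3. Your primers miss the field strain. Suspect this if sequencing finds plenty of Pseudonocardia in negative extracts, and switch to broader actinobacterial primers or another locus.

Meanwhile, compare your Sanger reads with sequences from other attines kept upstairs. A match would fit transfer in the lab, although 16S is too conserved to prove it. To test acquisition, sample your next colonies at collection and again after months upstairs. If sequencing and cuticle pools are also negative, report it as undetected on chest plates in nine nests. That contrast with captive colonies is a useful result.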